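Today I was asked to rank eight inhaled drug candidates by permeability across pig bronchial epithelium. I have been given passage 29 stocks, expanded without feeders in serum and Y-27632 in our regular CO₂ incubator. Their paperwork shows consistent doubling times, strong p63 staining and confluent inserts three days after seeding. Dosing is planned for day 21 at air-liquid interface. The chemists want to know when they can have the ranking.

The ranking depends on an intact barrier on day 21, and these stocks are unlikely to provide one. After so many passages at ambient oxygen, the cells almost always detach within a couple of weeks of air exposure, however reassuring their markers and early confluence. I would be measuring leakage through bare membrane. Putting the inserts in low oxygen or supplying inhibitor would not repair that.

For a lasting supply, I need a new isolate grown at 2% O₂ and 5% CO₂ from the outset, with 10 µM Y-27632. I will seed 200,000 cells/cm², allow two to four days for confluence, and differentiate at ambient oxygen, feeding from beneath with the inhibitor included.

The supporting evidence is slim, so I will qualify the cells at the assay passage first. For at least three weeks I will track attachment and resistance, calculated as (sample ohms − blank ohms) × area, then stain for cilia and mucins. Only intact inserts will be dosed. I will tell the chemists that a quick answer requires early-passage cells.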